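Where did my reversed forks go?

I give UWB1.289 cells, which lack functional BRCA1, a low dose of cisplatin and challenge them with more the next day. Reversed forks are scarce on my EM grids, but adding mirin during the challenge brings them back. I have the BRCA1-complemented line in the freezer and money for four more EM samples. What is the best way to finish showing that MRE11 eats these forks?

Thaw the complemented line and count its reversed forks without mirin. It protects regressed arms, so a decline there points to fewer being made. Spend your four samples on challenge alone and pre-dose plus challenge in each line. Proficient cells adapt less strongly, so expect a modest difference that will need replication before you rely on it.

Your rescue leaves the question open because mirin also reduces detectable gaps behind forks. A pre-dose can favor PRIMPOL repriming, and mirin may push those forks back toward reversal. That explanation is unproven, but you can check your existing images for a fall in internal daughter-arm gaps, ignoring any at the junction.

Next, test degradation on fibers under the same treatments. Give IdU for 20 minutes, then CldU with cisplatin for 60 minutes, and measure IdU length on two-color fibers. Challenge alone should shorten tracts by roughly a third in deficient cells, and mirin should prevent it.

If pre-dosed cells also show mirin-sensitive shortening, your interpretation stands. Intact tracts, extra gaps and less reversal in the complemented line support suppressed formation.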